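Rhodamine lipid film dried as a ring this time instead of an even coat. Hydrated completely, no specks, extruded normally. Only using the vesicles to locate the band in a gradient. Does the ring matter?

No, the ring doesn't matter here, so go ahead and use the vesicles. It usually just reflects how the solvent evaporated, for example with the tube held still or the gas stream pushing the solution up the wall.

An even film mainly helps the lipid dry and hydrate easily. Yours hydrated completely and extruded normally, and small variations in dye content between vesicles won't affect their use as a band marker.

Run the gradient as planned, keeping the tubes out of bright light. If the pink band is faint, look against a white card, or read the fractions at about 560 nm excitation and 590 nm emission. For a more even film next time, tilt and rotate the tube under a gentler stream of nitrogen.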